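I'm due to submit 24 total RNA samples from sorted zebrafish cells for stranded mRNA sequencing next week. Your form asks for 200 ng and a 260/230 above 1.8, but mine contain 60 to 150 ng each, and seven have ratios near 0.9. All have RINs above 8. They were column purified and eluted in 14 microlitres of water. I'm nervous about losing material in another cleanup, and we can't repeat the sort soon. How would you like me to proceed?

Please don't do another cleanup. I would submit all 24 samples as they are and request a low-input stranded mRNA preparation. With RINs above 8, 60 to 150 ng is enough for several current kits, including Illumina Stranded mRNA Prep and NEBNext Ultra II Directional with poly(A) selection. Flag the amounts and ratios before sending, so that the protocol and any extra cost can be agreed.

The low 260/230 ratios most likely reflect a little guanidine salt from the column buffers. At roughly 4 to 11 ng per microlitre, the RNA absorbs so weakly that even a trace pulls the ratio down, and NanoDrop ratios are unreliable in this range anyway. Poly(A) selection also includes bead washes that remove most salt before reverse transcription.

If your amounts came from a NanoDrop, remeasure 1 microlitre with the Qubit RNA HS assay, or send the estimates from your existing Bioanalyzer or TapeStation run, since absorbance can overestimate dilute RNA. Otherwise, don't spend more material on checks. Keep the samples at minus 80 in well-sealed tubes and send them on dry ice, with the traces, remaining volumes, extraction method and experimental groups. Mark the seven low-ratio samples, and mention whether they fall mostly in one group.

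All 24 should be prepared together with the same input and PCR cycle number. About 40 to 50 ng each would suit, depending on what remains in the smallest sample, and would leave a reserve from the larger ones. For ordinary differential expression, 25 to 30 million reads per sample is a sensible target.

If you want reassurance first, ask for a pilot using one low-ratio and one clean sample, chosen from those with the most RNA. Similar library yields and sizes would clear the rest to proceed. Should remeasurement show much less RNA than expected, the fallback is a stranded ultra-low-input method for the whole set, so you are very unlikely to need another sort.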